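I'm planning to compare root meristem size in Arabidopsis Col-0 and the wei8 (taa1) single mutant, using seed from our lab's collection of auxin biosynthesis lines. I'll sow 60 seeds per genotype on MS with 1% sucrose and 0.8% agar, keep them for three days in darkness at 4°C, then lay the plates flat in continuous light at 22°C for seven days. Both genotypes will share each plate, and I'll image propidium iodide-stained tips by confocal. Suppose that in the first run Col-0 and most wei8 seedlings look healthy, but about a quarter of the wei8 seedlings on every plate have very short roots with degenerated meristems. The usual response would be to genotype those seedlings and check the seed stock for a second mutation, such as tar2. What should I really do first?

Let's first ask whether our growth conditions could do this to a true single mutant. On flat plates, some roots enter the agar while others run along the surface, so neighbours can differ in aeration, mechanical resistance and ethylene exposure. Softer agar lets more roots in, harder agar keeps more out, and at 0.8% we could have both. Since wei8 makes less auxin locally, it might suffer where Col-0 copes, so healthy controls don't wholly exclude this. However, wei8 alone normally maintains its meristem because TAR2 covers for it, and its characteristic response to ethylene is less root inhibition. We would also need root placement to produce about a quarter on every plate by coincidence.

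What about sucrose and continuous light? Too little carbon stalls a meristem and a large excess causes osmotic stress, but 1% is comfortably between these, and the light regime is routine. A bad plate wouldn't affect every plate equally. Aged seed could affect just one genotype, but we would expect patchy germination and a spread of weak seedlings more than one distinct class.

Now we can test the genetic explanation against the same facts. Meristem degeneration is characteristic of wei8 tar2 double mutants. Strong doubles are infertile, so they are commonly maintained as plants homozygous for wei8 and heterozygous for tar2, just the sort of stock an auxin biosynthesis collection might hold. Selfing gives one quarter double mutants, or about 15 of our 60. Phenotype, frequency and seed source all fit, although about 15 seedlings can't establish the ratio precisely.

So we should do the usual thing first and genotype the affected seedlings for wei8 and tar2, together with some healthy siblings, checking the stock record for the alleles. I think segregating tar2 is much the most likely cause, though it remains an inference until the PCR is done. If it is confirmed, we should repeat the comparison with verified single-mutant seed, because about two thirds of the healthy seedlings would carry tar2 too.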